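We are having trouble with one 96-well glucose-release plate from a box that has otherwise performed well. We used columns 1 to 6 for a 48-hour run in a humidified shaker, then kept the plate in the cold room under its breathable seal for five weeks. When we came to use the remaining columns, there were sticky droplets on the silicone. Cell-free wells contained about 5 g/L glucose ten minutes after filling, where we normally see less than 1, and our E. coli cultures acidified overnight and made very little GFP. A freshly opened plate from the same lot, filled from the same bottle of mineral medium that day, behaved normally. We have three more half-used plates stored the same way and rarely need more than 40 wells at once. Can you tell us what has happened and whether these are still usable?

The unused wells almost certainly absorbed water through the breathable seal, in the shaker and then the cold room. This dissolved embedded glucose and drew it out as syrup. Your cultures therefore started in glucose excess, which would explain the acidification, through acetate overflow, and the poor GFP.

Assume the other three plates are affected, even if they look dry, and keep them out of comparative experiments. Rinsing or drying won't restore the original release behaviour.

For rough work, you could rinse the unused wells quickly with sterile medium, refill a few, and measure cell-free glucose at ten minutes, 24 hours and 48 hours alongside a fresh plate. Use the remaining wells only if both the initial level and the rate agree.

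For future runs:

1. Cover unused columns with vapour-tight adhesive foil before the plate enters the shaker.
2. Afterwards, empty and dry the used wells, then store the plate in a sealed foil bag with desiccant at the label temperature. If chilled, let it warm before opening.
3. Reuse it promptly, checking a spare well with your ten-minute test first and confirming the full release rate the first time.

The most dependable option is to use each plate once, by pairing two 40-well experiments, which leaves 16 wells for controls.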